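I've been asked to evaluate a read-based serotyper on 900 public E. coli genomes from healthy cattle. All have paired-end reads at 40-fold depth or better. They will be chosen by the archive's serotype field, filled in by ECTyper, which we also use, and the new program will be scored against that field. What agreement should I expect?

My answer key would be the output of a computation that I never ran. A program's name doesn't guarantee that its results will repeat elsewhere, and any quirks in a key get charged to whatever is marked against it. So the new serotyper could score several points too low, and I might reject it unfairly.

I can't give a figure for E. coli. In Salmonella, stored and local calls from one program can differ about 5% of the time, mostly in one direction, which can account for most of a second tool's apparent errors. Nobody knows why. Here that is only a suspicion, but it's cheap to test.

I'll rerun ECTyper on all 900, keep stored and local calls in separate columns, and calculate agreement for all three pairs of sources. If conflicts gather on one alternative serotype, I'll add confirmed references for it, build a tree of the disputed antigen gene, and cluster core genome allele profiles and gene content separately. I won't let the nearest reference's name decide, since close relatives can carry different antigens. I'll change a label only where my own calls, the tree and the clustering all contradict it.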